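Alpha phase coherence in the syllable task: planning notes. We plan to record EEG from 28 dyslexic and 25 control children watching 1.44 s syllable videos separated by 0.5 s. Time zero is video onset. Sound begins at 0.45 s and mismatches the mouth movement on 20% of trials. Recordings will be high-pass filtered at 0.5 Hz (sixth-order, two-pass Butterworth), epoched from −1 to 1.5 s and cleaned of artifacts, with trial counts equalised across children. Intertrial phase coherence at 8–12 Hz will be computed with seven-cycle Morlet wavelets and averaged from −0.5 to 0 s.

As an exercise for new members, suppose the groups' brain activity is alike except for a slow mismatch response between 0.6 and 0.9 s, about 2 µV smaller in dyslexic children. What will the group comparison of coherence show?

My first question is whether the later difference can reach the prestimulus window. Two-pass filtering suits signals whose exact onset is not at issue, since it spreads activity backwards as well as forwards. A steep 0.5 Hz high-pass will turn a slow deflection into one with broad flanking lobes, so a fraction of the 2 µV difference could appear before zero. That would matter for baseline voltage. However, those lobes lie near the cutoff frequency, and a linear filter creates no new frequencies. At 8–12 Hz this one passes the signal essentially unchanged, while seven-cycle wavelets reject the slow lobes. Shifting coherence would require a phase-locked alpha component that is appreciable against several microvolts of ongoing activity, and the filter supplies virtually none.

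Wavelet analysis also assumes that the events I want to separate are far apart relative to the wavelet's width. At 8 Hz, its temporal standard deviation is about 0.14 s. The response starts more than four standard deviations after the window ends, where the weight is roughly one ten-thousandth of the peak. A slow response has little alpha content to leak anyway.

Finally, prestimulus measures usually assume a quiet baseline, which this rapid sequence lacks. Trials repeat every 1.94 s, so the previous video ends at −0.5 s, and its offset response could raise coherence. But that response is alike in both groups by assumption. The previous mismatch response falls at −1.34 to −1.04 s, nearly four standard deviations before the window, and occurs on only a fifth of trials.

I expect no systematic group difference in prestimulus alpha coherence. Both groups will have values above zero, from shared stimulus locking and a finite-sample floor of roughly 0.89 divided by the square root of the trial count, which equalising trials keeps the same. The smaller mismatch response will not produce a spurious alpha effect.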